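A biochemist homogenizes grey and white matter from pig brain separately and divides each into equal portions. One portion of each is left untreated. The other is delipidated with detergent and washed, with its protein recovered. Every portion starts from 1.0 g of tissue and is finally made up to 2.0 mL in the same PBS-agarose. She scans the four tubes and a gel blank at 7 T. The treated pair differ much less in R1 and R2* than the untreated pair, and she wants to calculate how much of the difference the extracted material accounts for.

Begin with what sets the rate in a tube. To a first approximation, each constituent adds relaxation in proportion to its amount divided by the volume it occupies. Let X be the amount of extractable material weighted by its relaxivity, and let P be the equivalent for retained material. Then

R(untreated) = R(gel) + (X + P)/Vu,

R(treated) = R(gel) + P/Vt,

where Vu and Vt are the final sample volumes.

Next, subtract the grey tube from the white tube within each pair. The gel term drops out. Writing δ for white minus grey gives

Cu = (δX + δP)/Vu and Ct = δP/Vt.

The share she wants is f = δX/(δX + δP), which rearranges to

f = 1 − (Ct/Cu)(Vt/Vu).

The volume ratio matters for intact hydrogel-embedded blocks cleared in SDS. They can expand to around three times their volume, so ignoring it makes the retained material look unimportant. That is the reason for giving such blocks an extra scan after 47.5% 2,2′-thiodiethanol has brought them back to size.

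Her tubes each contain the material from 1.0 g of tissue in 2.0 mL. The ratio is therefore one, and retained material is equally concentrated in the treated and untreated samples. There is no expansion to reverse, and the familiar expression holds:

f = 1 − Ct/Cu.

To use it, she should average R1 over the interior of each tube, form the two white-minus-grey differences, divide the treated difference by the untreated one and subtract the result from one. She should then repeat this for R2*, and use independent preparations to estimate uncertainty.

The answer is the share supplied by extracted material in these homogenates. Reading it as a lipid share also requires assays showing that the lipid is gone and the iron has stayed, with iron mattering most for R2*.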